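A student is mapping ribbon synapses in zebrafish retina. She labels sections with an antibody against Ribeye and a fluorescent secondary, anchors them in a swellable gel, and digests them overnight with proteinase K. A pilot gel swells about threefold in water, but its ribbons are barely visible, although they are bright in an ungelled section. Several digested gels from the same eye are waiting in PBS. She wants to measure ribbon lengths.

**Why is more laser power a poor first remedy?**

Gelation and digestion have removed fluorescence, and threefold expansion dilutes the remainder by 3³, or 27-fold. Stronger illumination bleaches the remaining dye without replacing any.

**What should she do with the waiting gels?**

She should stain them again before expansion. After washing out the protease with PBS, she repeats the primary at its original concentration and duration, washes, and repeats the secondary. She then washes and expands through six 15-minute water changes, budgeting at least four extra days. Digestion need not leave the gel without targets. Surviving epitopes may become more accessible, and fresh secondary may bind retained primary fragments.

**How can she tell whether it works for Ribeye?**

The evidence is qualitative and comes from honeybee brain, so she should compare once-stained, fully restained and secondary-only restained gels, plus a control never exposed to primary. She measures background-subtracted mean intensity at matched settings and depths, then multiplies by each gel's expansion factor cubed. If only background rises, she drops the second round.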